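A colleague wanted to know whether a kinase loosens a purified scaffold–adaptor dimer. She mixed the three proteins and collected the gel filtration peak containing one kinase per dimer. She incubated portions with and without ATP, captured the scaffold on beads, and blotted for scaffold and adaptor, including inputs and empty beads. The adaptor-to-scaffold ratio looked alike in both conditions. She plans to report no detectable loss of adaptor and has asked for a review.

Keep the scaffold pulldown and report the result as planned. Capturing a subunit misleads when the kinase occupies only a sliver of the complexes, because the untouched majority hides any change in that sliver. In that case you would capture the kinase and compare the subunits that accompany it. Here, the collected peak contained one kinase per dimer, so essentially every complex started with a kinase attached. Substantial adaptor loss would have lowered the ratio she measured. Her reading is sound for these reaction conditions, within the precision of the blot.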